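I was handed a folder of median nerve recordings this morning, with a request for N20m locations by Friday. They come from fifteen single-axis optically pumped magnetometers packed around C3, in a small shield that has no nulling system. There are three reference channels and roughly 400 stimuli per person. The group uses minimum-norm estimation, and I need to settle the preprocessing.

Ordinarily I would regress out the references and stop, avoiding homogeneous field correction because brain fields look partly uniform over such a small patch. The flaw is that this counts the signal lost and ignores the noise lost. I might give up half the amplitude and still come out ahead, since leftover interference can bury the response and drag its maximum elsewhere.

So I'll remove bad channels, regress, and then try the first-order correction. My unit orientations form the n × 3 matrix N, giving M = I − N pinv(N). I must apply M to the lead field as well as the data, and invert at rank n − 3.

I can't assume the gain carries over to this rig, so I need an otherwise identical uncorrected run. For each, I'll take the mean over 3 ms at the peak, subtract the mean from −200 to −100 ms, and divide the absolute difference by that baseline's standard deviation. If sensor and source ratios improve across people and the maxima sit near the central sulcus, the correction stays.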